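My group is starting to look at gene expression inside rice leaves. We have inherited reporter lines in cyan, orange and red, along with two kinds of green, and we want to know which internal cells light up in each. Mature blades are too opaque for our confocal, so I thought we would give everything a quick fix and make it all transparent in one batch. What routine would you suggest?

First identify the exact protein in every line, because even two greens can fare differently in ClearSee. A quick fix can leave transparent leaves with positive cells gone dark.

Give mTurquoise2, mKOκ and tdTomato 1.5 hours of fixation. For mClover3, razor-scrape the wet adaxial side two or three times and also extend fixation to three hours. View mNeonGreen in live scraped blades, as it withstands clearing poorly even when scraped or fixed overnight.

For lines you will clear, immerse 5 mm pieces in freshly prepared 4% formaldehyde plus 0.1% Silwet L-77. Maintain vacuum throughout at room temperature, venting and reapplying it five times at first and then every 15 minutes. Sinking does not show that fixation is complete. Wash twice for a minute in phosphate-buffered saline, then rock in ClearSee for up to four weeks, refreshing it every one to three days.

These timings have only qualitative support. Before scoring, compare one positive leaf per reporter alive, fixed and cleared, at the same depth and settings. If shallow cells fade, adjust the preparation.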